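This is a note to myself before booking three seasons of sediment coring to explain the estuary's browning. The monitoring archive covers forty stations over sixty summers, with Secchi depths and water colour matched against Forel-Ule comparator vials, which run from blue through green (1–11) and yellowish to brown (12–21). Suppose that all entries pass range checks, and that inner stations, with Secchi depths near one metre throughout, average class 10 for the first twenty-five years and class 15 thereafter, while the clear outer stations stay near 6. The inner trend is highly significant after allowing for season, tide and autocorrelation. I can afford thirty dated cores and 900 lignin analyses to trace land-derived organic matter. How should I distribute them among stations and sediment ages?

Before we place any cores, let's see how firmly the archive says that the water changed. Going from class 10 to 15 means going from green to brownish, yet Secchi depth stays near a metre. That is possible if mineral particles control visibility while dissolved matter changes the hue, but it leaves colour as our only witness. We are trusting that the same water would have received the same number in both periods.

How might it not? Faded vials or new observers could shift readings, although a general drift should probably move the outer stations too. Season and tide are already allowed for. We would need something that affects only the high readings.

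The early mean of 10 is suspiciously close to 11, where the green vials end. I know, as background, that the scale joins Forel's original blue-to-green series to Ule's browner extension. If the early crews carried only the first eleven vials, they would have given already brown water the nearest available match, 10 or 11. Buying the full set would then lift the inner stations to 15, leave the outer ones at 6 and do nothing to Secchi depth. Every entry would pass its range check, and the trend would be highly significant.

Real browning from catchment drainage could also be confined to the inner estuary. But it needs both the steady transparency and the baseline just below the join to be incidental, whereas a short comparator explains them together. I think the artefact is the likelier account, though nobody has yet shown it. Cores would settle this poorly, since buried lignin mostly records particles and could vary without any change in water colour.

So I would allocate nothing yet. Let's tabulate the raw inner-station classes by year, alongside any equipment records. If early values pile up at 11, never exceed it, and then abruptly spread upward, that period gives only a lower bound and the case for coring lapses. If classes above 11 were in regular use from the start, the ceiling explanation fails, and we can concentrate the cores at inner depositional sites, sampling most densely around year twenty-five.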